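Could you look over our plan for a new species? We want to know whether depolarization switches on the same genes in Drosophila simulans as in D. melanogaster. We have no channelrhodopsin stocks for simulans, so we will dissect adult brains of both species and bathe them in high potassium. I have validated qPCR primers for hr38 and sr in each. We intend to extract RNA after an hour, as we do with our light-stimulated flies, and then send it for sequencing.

Plan around 90 minutes of potassium instead. An hour suits light-driven firing, but melanogaster brains respond more slowly to KCl. At that point hr38 has only doubled or tripled, sr has hardly moved, and most induced genes are stress genes. You would largely be comparing how two species handle stress.

The timing rests on limited melanogaster evidence and may differ in simulans, so check it before sequencing.

1. Make saline with 85–90 mM KCl, removing as much NaCl, in moles, as you add KCl.
2. Incubate brains of each species continuously for 60, 90 or 120 minutes, and lyse them at once.
3. Collect normal-saline brains at every time, plus freshly dissected brains, to separate potassium effects from incubation effects.
4. Run qPCR with hr38 as the main marker, adding sr and a heat-shock gene.
5. Sequence the earliest time at which the markers clearly exceed controls in both species, and confirm that stress genes no longer dominate.

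If you can afford only one time point, make it 90 minutes.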